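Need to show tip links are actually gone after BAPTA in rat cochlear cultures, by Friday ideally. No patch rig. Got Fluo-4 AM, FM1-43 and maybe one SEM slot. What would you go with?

I'd use FM1-43 for the numbers and the SEM slot for proof. Rapid dye uptake shows that transduction channels are open, but only SEM shows that the links are gone. Skip Fluo-4, since it's less direct and BAPTA disturbs calcium anyway. If you add it later, measure bundles or the lower half of the cell body, as the upper part can stay bright after links break, probably from trapped dye.

1. Run at least three cultures each with sham buffer and BAPTA (typically 5 mM, calcium-free, 10 to 15 minutes). Add a blocker control, such as 1 mM amiloride before and during dye, to define background.
2. Return them to normal calcium and test promptly, because links start regrowing within hours.
3. Apply 3 µM FM1-43 for 10 to 30 seconds at room temperature, then rinse three times. Longer exposures add endocytic labeling.
4. Image immediately, matching settings and cochlear position. Controls should be bright and BAPTA cultures close to the blocker level.
5. Fix sister cultures straight after treatment in 2.5% glutaraldehyde in 0.1 M cacodylate with 2 mM calcium for two hours. Dehydrate, critical point dry and coat thinly.
6. Count links blind in about ten bundles per culture at around 50,000×, ideally by field emission SEM. Process controls alongside, since preparation also breaks links.

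Fix the SEM samples first, as processing takes a day or two. If the slot falls through, keep them for later and report "loss of FM1-43 uptake, consistent with tip link breakage" on Friday.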